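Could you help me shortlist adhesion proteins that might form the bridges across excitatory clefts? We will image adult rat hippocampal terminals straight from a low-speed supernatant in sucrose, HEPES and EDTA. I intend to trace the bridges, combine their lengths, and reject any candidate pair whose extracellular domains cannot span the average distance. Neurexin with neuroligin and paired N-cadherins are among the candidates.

Settle the distance before rejecting anything. Under your conditions, terminals with an open postsynaptic patch have clefts roughly 30% wider than intact cultured synapses, while postsynaptically sealed terminals approximate the cultured spacing. Your combined average could exclude a pair that fits an intact cleft.

Tag each terminal as open or sealed, then measure about ten of each with constant landmarks, preferably in each of three preparations. Keep separate bridge lists, since the classes might retain different proteins. Measure intact synapses identically, and base your length cutoff on those, adding the sealed terminals if they match.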